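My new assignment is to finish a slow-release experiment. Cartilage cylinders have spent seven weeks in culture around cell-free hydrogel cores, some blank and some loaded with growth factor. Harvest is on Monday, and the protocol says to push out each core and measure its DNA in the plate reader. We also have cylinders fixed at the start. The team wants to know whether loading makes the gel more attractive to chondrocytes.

DNA won't tell me why cells arrived. Blank cores could win simply because unprotected cartilage erodes and sheds cells.

So I'll keep every cylinder, section it vertically and blindly score its articular surface from 0 (smooth) to 3 (fully lost), against our starting tissue. Each DNA value gets its own cylinder's score. Not every lab sees this association, so I'll plot ours. I'll report the overall difference plus a provisional comparison within grades, provided they overlap. If loaded cores hold less DNA amid smoother cartilage, I'll suspect protection and leave attraction unresolved.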